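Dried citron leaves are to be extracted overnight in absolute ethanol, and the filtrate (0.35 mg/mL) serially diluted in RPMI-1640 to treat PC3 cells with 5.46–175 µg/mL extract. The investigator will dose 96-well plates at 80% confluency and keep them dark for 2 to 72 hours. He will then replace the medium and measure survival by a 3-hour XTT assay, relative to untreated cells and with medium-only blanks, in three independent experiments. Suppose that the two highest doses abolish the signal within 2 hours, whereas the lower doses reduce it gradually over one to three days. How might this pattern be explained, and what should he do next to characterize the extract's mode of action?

XTT reports the cells' ability to reduce a tetrazolium dye, so anything that kills them or suppresses their metabolism lowers the signal. Leaf pigments and reductants could interfere, but changing the medium removes most of them, and they would tend to raise the reading.

The solvent is a much larger concern. Reaching 175 µg/mL from a 350 µg/mL filtrate is only a twofold dilution, so the top dose contains 50% ethanol. The series continues through 25%, 12.5%, 6.25%, 3.1% and 1.6%, all above the roughly 0.5% usually accepted in culture. Untreated cells and medium blanks account for none of this.

With no leaf material present, 25 to 50% ethanol would destroy membranes and denature proteins within minutes. Around 6 to 12.5% would cause substantial injury over hours to days, and 1.6 to 3% could slow growth and reduce survival over longer exposures. Evaporation would soften the later effects but come too late for the top doses. Ethanol alone can therefore produce the whole pattern.

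The likeliest explanation is solvent toxicity, and these data don't support rapid necrosis at high extract doses and slower apoptosis at low ones. Before studying mechanism, he should evaporate the ethanol and prepare a much stronger stock, for example 35 to 175 mg/mL in DMSO if solubility permits, giving 0.5 to 0.1% solvent at the top dose. He should then repeat with constant solvent and matched vehicle controls, alongside the original ethanol-only series on a separate plate. Only toxicity beyond the vehicle's would justify annexin V or caspase studies.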